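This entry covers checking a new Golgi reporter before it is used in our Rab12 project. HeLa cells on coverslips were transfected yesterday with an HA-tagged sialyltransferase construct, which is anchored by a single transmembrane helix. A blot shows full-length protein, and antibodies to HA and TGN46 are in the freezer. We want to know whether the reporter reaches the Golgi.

The standard approach is to fix first and permeabilize afterward, whose weakness is that it traps soluble protein. That matters for overexpressed Rab12, where cytosolic protein conceals the Golgi pool with either end tagged. There, we briefly treat unfixed cells with cold digitonin and wash before fixing, checking against unextracted cells because experience elsewhere is mixed. This reporter, however, spans the membrane and has no cytosolic pool to remove, so follow the standard procedure.

1. Fix directly in 4% paraformaldehyde for 15 minutes, then rinse with PBS. Prior extraction would risk losing cells for no benefit.
2. Incubate for 30 minutes in PBS with 0.1% Triton X-100, 2.5% fetal bovine serum and 0.2 M glycine. These admit antibodies, limit nonspecific binding and quench fixative, respectively.
3. Label HA and TGN46 together, so that each cell supplies its own Golgi landmark.
4. Stain an untransfected coverslip too, because it reveals antibody background.
5. Read the images as usual. Overlap with TGN46 supports Golgi delivery, while a network that includes the nuclear envelope suggests reporter in the endoplasmic reticulum.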